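A bacterial geneticist naturally assumes that an in-frame deletion leaves adjacent genes working. Yet upstream of essential genes, such a deletion can be unrecoverable even when its target is dispensable, possibly because a promoter for those genes goes with it.

A biochemist likewise expects a catalytic substitution merely to stop an enzyme. In the yeast lipid pump Drs2p, replacing the key aspartate also makes the protein scarce, perhaps through weaker subunit pairing. Both edits cost more than was intended.

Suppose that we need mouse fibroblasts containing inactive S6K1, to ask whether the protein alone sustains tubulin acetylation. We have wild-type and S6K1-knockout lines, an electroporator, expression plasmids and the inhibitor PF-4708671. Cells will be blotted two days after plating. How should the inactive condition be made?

We again need one property removed from an interconnected system, where others tend to follow. The inhibitor would be our edit, and S6K1's phosphorylation the counterpart of neighbouring expression or pump yield. Overlooking it could make us dismiss a real non-catalytic role.

Unlike stress, which lowers activity and Thr389 phosphorylation alike, PF-4708671 leaves S6K1 inactive and hyperphosphorylated. Checking abundance, as for the pump, would miss this. Acetylation falls in treated prostate cancer cells, possibly for want of dephosphorylated S6K1, and may fall in fibroblasts.

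Therefore reconstitute the knockout with wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1 at matched levels. Check phospho-Thr389 and localisation, then compare acetylated-to-total tubulin with an empty-vector control.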